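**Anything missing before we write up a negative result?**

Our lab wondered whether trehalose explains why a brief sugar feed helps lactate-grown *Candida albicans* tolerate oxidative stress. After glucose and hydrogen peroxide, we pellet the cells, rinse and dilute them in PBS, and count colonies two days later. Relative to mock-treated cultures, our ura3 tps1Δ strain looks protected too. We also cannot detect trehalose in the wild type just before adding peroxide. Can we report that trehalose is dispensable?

**Accepted answer:** Not yet, chiefly because your rinse and dilutions may be killing the mutant. Cells lacking Tps1 can die in PBS, apparently because it is too dilute osmotically for them.

Mock treatment offers no guarantee against this. Call the proportion that survives processing r. Your reported survival equals actual survival × r(peroxide)/r(mock). If oxidative damage or sugar feeding changes fragility, that last term can imitate protection or conceal it, however tight your error bars are.

Start by getting a prototrophic deletion strain and a control carrying the same markers. The ura3 background is a particular worry, as the trehalose precursor UDP-glucose contains uridine.

Next comes the essential control. Take each strain untreated, after glucose, after peroxide and after both. Split each sample among PBS, fresh medium and 1 M sorbitol, and plate after 20 minutes, or your full processing time if longer. Recovery is the test count divided by the medium count. Keep PBS only if no strain or treatment suffers.

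Then redo the assay with sterile 1 M sorbitol in every rinse, quench and dilution, provided it passed, treating controls alike. For a suspension of 10⁷ cells/ml, carry 100 µl into 900 µl four times and spread 100 µl to get about 100 colonies. Plate straight away, including earlier tubes from challenged cultures.

Set the peroxide concentration strain by strain. The mutant requires a milder challenge, at which gains and losses are both countable. Its fed and unfed cultures must get the same concentration.

Finally, add a trehalose measurement after peroxide. Your blank reading beforehand is unsurprising in exponential cells, where the glucose-enhanced build-up may appear only during stress.

Your conclusion could flip, with glucose lowering mutant survival. How much of such a flip belongs to the diluent rather than markers or dose is unsettled, and there is no accepted correction for old PBS counts, so rely on your own recovery check and the new experiment.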